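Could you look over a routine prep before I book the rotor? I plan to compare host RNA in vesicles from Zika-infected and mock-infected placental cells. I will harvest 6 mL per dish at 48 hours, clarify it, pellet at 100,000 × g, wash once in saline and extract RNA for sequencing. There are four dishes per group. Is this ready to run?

Your plan defines membership by what ends up in the same tube. When a measurement cannot tell a structure from its neighbours, the structure is credited with their signal. Microscopists meet this with a membrane tension dye: a cell's underside shows an apparently tense rim, probably because the optical slice also catches free membrane curving upward.

Your spin will collect virions with the vesicles, and washing will just pellet both again. Viral genomes, and possibly host RNA carried by virions, will then look like cargo gained on infection.

So run a pilot first. West Nile virions are more heat-sensitive than vesicles, and Zika may be too, but that needs testing. Add RNase A to clarified medium at 1 U/mL, without detergent, and hold it at 56°C for an hour. Spin at 3,000 × g for 15 minutes at 4°C, then collect vesicles from the supernatant. Compare untreated, heated and heated-plus-RNase aliquots by plaque assay and viral RT-PCR, since with West Nile heat alone abolishes infectivity but leaves traces of RNA. Keep normal containment. Proceed, treating mocks identically, only if the full treatment turns both tests negative and RNA-containing vesicles remain.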